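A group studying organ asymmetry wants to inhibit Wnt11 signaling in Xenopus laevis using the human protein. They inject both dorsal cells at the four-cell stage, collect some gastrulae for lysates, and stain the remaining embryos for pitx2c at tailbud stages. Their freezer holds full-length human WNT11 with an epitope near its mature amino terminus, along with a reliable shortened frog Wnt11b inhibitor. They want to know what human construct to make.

The usual approach copies the frog endpoint by alignment, ending human WNT11 at residue 283, just past a conserved cysteine. Its flaw is that alignment matches positions without showing how the resulting fragments behave.

Consider how an injection becomes a phenotype. The mRNA is translated, the fragment must accumulate, and it must then interfere with signaling. Accumulation and interference can depend on the whole fragment, including residues that differ between species. One cut can therefore have opposite effects: ending 12 residues earlier strengthens human WNT11 as an inhibitor but weakens frog Wnt11b.

It follows that the endpoint must be varied experimentally. Build 283, 271 and any affordable neighbors together, with 271 as the favorite. Stop each directly after native sequence, since an added tail can remove most activity.

The phenotype also depends on dose and clutch. Hold these constant by giving siblings equal mRNA doses, with full-length WNT11 and the frog inhibitor as references.

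Equal RNA does not ensure equal protein. Blot the human constructs for their shared epitope and calculate:

Relative abundance = (candidate band / its loading control) / (full-length band / its loading control).

A low value may explain weakness, although it does not demonstrate degradation or measure secretion.

Next, both excess and insufficient signaling disturb gastrulation, so malformation cannot reveal direction. Record pitx2c as left, right, bilateral or absent. Excess mainly produces bilateral expression, and inhibition increases absence. Choose a well-accumulating fragment that enlarges the absent class.

That fragment should also reduce nodal1 in the left-right organizer. Test this with plasmid, whose later, lower expression helps spare the tissue, and ideally add wild-type rescue. Set embryo numbers from each construct's pilot rates, because even 271 can fall short of the frog reagent.

The evidence covers few endpoints in one ortholog pair, so a neighbor in the series could prove better still.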